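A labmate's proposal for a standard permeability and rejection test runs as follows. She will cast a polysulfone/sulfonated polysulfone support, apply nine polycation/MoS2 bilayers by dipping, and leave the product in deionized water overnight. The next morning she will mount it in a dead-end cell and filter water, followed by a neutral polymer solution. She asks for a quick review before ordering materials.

The coating is never dried between its last rinse and the overnight soak. Such films can partly lift off this support in water, so she risks testing an incomplete membrane. Drying briefly largely prevents this, although it lowers permeability. She should order materials to make reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride), since that polycation holds the loss to roughly 20%, half that of the free polymer. I would approve the proposal with that choice and one added step: 10 minutes at 60 °C before the soak, ending before the support is fully dehydrated.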